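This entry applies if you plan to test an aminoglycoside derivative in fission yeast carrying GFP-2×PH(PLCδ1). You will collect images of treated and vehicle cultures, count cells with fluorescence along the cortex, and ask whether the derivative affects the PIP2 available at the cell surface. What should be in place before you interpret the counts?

**Risk:** An unchanged cortex may conceal activity. In budding yeast YPH499, this probe stays on the membrane through five hours of 5 mg/mL neomycin, but the same exposure reduces labeling in partly PIP2-depleted cells. Treat that as something to check for with your species and derivative.

**Action:** Add cells with lowered PIP2. The budding yeast recipe uses myristoylated p110α, induced in raffinose-grown cultures with 2% galactose during the five-hour treatment. Fission yeast needs its own inducible promoter, so confirm that expression leaves enough labeled cells to score a further fall. Give active and kinase-dead strains vehicle, derivative, or neomycin. Compare labeled percentages within each strain, both including and excluding propidium iodide-positive cells.

**Interpretation:** A fall confined to living, depleted cells fits reduced PIP2 availability. Greater leakiness or fragility could also explain it, so a sequestration claim needs binding and lipid assays.

**If neomycin does nothing:** Examine induction and lysis. Should both look normal, test the derivative in sensitized YPH499 before you abandon it.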